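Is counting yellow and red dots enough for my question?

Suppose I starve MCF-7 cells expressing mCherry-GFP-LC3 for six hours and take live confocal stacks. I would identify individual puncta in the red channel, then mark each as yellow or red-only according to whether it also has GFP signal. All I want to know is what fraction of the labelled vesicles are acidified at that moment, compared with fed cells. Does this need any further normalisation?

The ordinary count answers your question.

The case to be wary of is whole-cell intensity measurement, such as flow cytometry, in which mCherry serves as a fixed reference. After six hours without nutrients, MCF-7 cells lose red signal almost in step with green, so the intensity ratio conceals much of the response. That finding isn't uniform among labs, and anyone using that readout should check both channels in their own fed and starved cells, with and without bafilomycin A1.

You are classifying visible vesicles one at a time, and total cellular mCherry never enters the calculation. A detectable red punctum without green counts as acidified even if the cell as a whole has dimmed.

Keep acquisition settings and detection criteria the same across conditions, and score the images blind. A bafilomycin-treated dish is a useful standard control, as it should shift puncta towards yellow. For each cell, calculate red-only puncta divided by the sum of red-only and yellow puncta, summarise by independent experiment, and compare that fraction between fed and starved cultures.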